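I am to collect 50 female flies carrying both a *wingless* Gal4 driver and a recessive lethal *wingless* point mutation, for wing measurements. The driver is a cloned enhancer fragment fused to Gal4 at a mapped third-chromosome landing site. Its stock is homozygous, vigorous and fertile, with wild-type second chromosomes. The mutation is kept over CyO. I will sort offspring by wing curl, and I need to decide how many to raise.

The natural first move is a Punnett square. Every offspring gets the driver, half get the mutation and half get CyO. That makes one quarter straight-winged females, so 200 adults should give about 50.

Is there any reason to distrust that? It goes wrong when the driver chromosome behaves as a mutant and fails to complement its partner. The enhancer trap 109-30-Gal4 sits in *sickie* and fails to complement lethal sick^NP0608. That is only briefly reported, but from those two CyO stocks I would expect few or no straight-winged adults instead of a third. With an enhancer trap and a mutant, I would identify the host gene and run a small cross before scaling up. So I will go through my own case.

1. I check where the insertion is. It occupies a known site on the third chromosome, while *wingless* is on the second. The name only tells me where the enhancer fragment came from, and there is nothing to map.

2. I check what lies opposite the mutation. The driver parent supplies a wild-type second chromosome, so my flies will have an intact copy of *wingless*.

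3. I consider a lethal shared elsewhere. The driver stock thrives as a homozygote, so it has no recessive lethal on the driver chromosome to share. Neither possible explanation for the *sickie* case, an impaired host gene or a shared lethal, applies here.

4. I choose the right ratio. Only one parent carries CyO, so there is no CyO/CyO class to lose. The straight-winged share is one half, and half of those will be female.

5. I look over the flies as I collect them, as I would for any cross.

The ordinary calculation holds, and no separate survival test is needed. I will set up the full cross for 200 adults, plus my usual margin for uneven vials.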